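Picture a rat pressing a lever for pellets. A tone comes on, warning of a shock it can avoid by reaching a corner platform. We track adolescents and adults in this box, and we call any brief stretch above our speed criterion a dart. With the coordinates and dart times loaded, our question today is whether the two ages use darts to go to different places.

Now, think about what that criterion catches. The rat starts slowly, speeds up and brakes, and we keep only the quick part. A full crossing can thus look like a scurry at the platform. So put back about a second of track before the dart and a second after it. Ask again whether the path touches lever, platform, both or neither, and show the age comparison both ways. The short piece tells you where the rat was fast. You need the longer piece to say where it went.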